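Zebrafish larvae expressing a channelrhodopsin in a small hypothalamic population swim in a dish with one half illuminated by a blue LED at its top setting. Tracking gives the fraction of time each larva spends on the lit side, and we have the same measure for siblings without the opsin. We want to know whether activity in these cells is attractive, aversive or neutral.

Start with what produces a score. At irradiance I, siblings show a visual preference V(I). Expressing larvae show V(I) + N(I), where N is the change caused by activation. Subtraction isolates N only when both groups receive the same irradiance, because V also varies with brightness.

N depends on channel kinetics, membrane responses and circuit feedback, all potentially nonlinear. It can therefore shrink, vanish or reverse as I rises. Measuring the top setting, however precisely, fixes just one point on that curve.

It follows that you must sample the curve. Test both groups at 1, 5, 20 and 100 percent, holding pulse timing constant and measuring irradiance at the dish. Estimate each N with a confidence interval, correct for multiple comparisons, and test the genotype-by-dose interaction. Confirm that larvae swim normally, then repeat effective settings in a fresh clutch.

Report attraction or aversion together with its irradiance. Evidence for such reversals is limited and comes from flies, so your own series must show whether these cells behave that way.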